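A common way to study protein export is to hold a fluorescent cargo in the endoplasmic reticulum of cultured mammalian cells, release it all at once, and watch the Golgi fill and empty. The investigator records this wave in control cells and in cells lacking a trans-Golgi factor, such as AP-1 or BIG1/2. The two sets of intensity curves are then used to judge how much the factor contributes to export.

Emptying does not prove sorting. Without these factors, cargo can escape in microtubule-dependent, apparently unsorted tubules, which shrinks or hides the defect. Measure exit both with and without nocodazole (10 µM, maintained from four hours before release). Fit each decline to A·exp(−t/τ) + C and compare τ(perturbed)/τ(control). A larger ratio in nocodazole suggests a bypass, although it does not give the factor's share of normal traffic. With microtubules intact, also check whether normally separate cargoes share tubules. The evidence comes mainly from HeLa cells, so make both checks in your own system.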